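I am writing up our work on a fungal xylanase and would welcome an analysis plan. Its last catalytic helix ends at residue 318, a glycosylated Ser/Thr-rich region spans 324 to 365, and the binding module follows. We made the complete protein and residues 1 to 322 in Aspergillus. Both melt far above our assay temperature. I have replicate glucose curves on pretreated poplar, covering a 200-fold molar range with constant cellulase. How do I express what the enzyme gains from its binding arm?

Most people would begin by comparing the doses at which the two proteins release the same glucose, and here that is correct.

The comparison can mislead when the shortened enzyme keeps its glycosylated linker, because that remnant sometimes impairs biomass hydrolysis and flatters the module. Not every laboratory sees this, so anyone using such a construct should check it against a linker-free one. Yours stops at 322, ahead of the linker and four residues clear of the helix. It is already the appropriate control, and its stability is adequate.

Pick several glucose levels that both curves reach while still rising. At each level, interpolate the two molar doses for the same incubation time and compute D(residues 1 to 322)/D(complete protein). Use your replicates to put an interval on each ratio, expecting wider intervals as the curves level off.

Describe the result as the net benefit of the module together with its linker, which is the arm you asked about. State the solids content, conversion and cellulase mixture alongside it. You need no further constructs.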